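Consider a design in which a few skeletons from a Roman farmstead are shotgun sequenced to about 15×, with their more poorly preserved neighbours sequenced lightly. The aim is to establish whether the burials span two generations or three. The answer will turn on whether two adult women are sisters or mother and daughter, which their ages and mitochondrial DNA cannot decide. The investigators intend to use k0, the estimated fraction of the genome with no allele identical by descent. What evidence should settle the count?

Begin with transmission. A daughter receives one copy of each autosome from her mother, so the two share one copy everywhere. Sisters have a one-half chance of matching on each parental side. They therefore share zero, one and two copies over about a quarter, a half and a quarter of the genome.

Ideally, then, k0 is zero or about 0.25. In practice, around 1×, lcMLkin occasionally places a parent and child with siblings, even when both have 500,000 SNPs and other pairs cluster correctly. Deeper sequencing or another estimator might escape this, but a call that decides a generation deserves a check. Inheritance supplies three further predictions.

The first concerns segments. Mother and daughter should share nearly all 22 autosomes, in about one segment each, while sisters' sharing is interrupted and totals about three quarters. So take everyone covering at least 500,000 of the 1240k sites, impute each separately with GLIMPSE, run ancIBD on all pairs, and plot the number of segments above 12 cM against their total length.

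The second concerns mismatches. If randomly drawn alleles from unrelated people differ at rate b, sharing one copy gives 0.75b and sharing two gives 0.5b. Both relationships average 0.75b, but only sisters move among all three levels. For an ambiguous pair, plot mismatch rates in 1 Mb windows with BREADR, smooth if noisy, and compare with secure pairs of each type at matched coverage. This needs no imputation, so it can also be tried on neighbours below the SNP threshold, with less assurance of an answer.

The third concerns the family. If both plots contradict k0, insert their relationship provisionally, combine it with age, sex and uniparental markers, and confirm that it predicts each woman's sharing with other relatives.

Fix the farmstead's generation count if the chromosomes and relatives agree. If they do not, call the women first-degree relatives and present both trees.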